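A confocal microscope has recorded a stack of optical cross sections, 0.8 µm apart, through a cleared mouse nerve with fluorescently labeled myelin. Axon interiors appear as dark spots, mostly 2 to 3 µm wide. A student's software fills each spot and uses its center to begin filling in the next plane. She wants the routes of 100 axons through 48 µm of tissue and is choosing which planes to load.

Question 1. She should load every plane. Why, when routes are all she needs?

Answer. In axons under about 4 µm, slight wandering or a change of outline can make the transferred seed miss the interior. This applies to optical sections too. With planes omitted, misses per step tend to grow faster than the number of steps shrinks, so she makes more corrections overall.

Question 2. A 10° tilt shifts an axon only about 0.4 µm over 2.4 µm, well within its radius. Does that make every third plane safe?

Answer. No. The calculation describes a straight tube of constant shape and leaves out the irregularities that lose seeds.

Question 3. How should she estimate the work?

Answer. She should multiply axons by images by the stop rate measured at that spacing, here about 100 × 60 × the rate. Doubling the spacing may add about a third, and tripling it nearly half. Those are uncertain guides for confocal stacks, so she should compare total stops at all three spacings, using the same representative axons over one short depth.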